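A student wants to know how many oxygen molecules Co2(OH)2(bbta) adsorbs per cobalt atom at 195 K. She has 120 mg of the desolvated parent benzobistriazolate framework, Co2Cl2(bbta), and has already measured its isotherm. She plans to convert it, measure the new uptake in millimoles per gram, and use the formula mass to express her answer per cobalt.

Make the sample with three 24-hour, room-temperature soaks, each in 120 mL of fresh 1 M aqueous ammonia. This choice follows from how uptake is measured.

The instrument divides adsorbed gas by total mass. With a nonporous mass fraction w, q(measured) ≈ (1 − w) × q(pure). Dividing by the calculated 6.45 mmol of cobalt per gram carries that error into her answer.

The customary KOH exchange can raise w by forming Co(OH)2, probably through attack by concentrated hydroxide. Hydroxide should therefore be dilute. For 1 M ammonia, [OH⁻] ≈ √(Kb × C) = √(1.8 × 10⁻⁵ × 1) M, or about 4 mM. Yet each bath holds 120 mmol of base against roughly 0.7 mmol of chloride, so hydroxide is replenished, while changing baths removes chloride.

Afterward, wash with water daily for at least three days until neutral, rinse with methanol, activate for 12 hours at 160 °C in vacuum, and weigh under nitrogen.

The mechanism is inferred and outcomes vary between laboratories, so check residual chlorine, diffraction and elemental composition before treating w as zero.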